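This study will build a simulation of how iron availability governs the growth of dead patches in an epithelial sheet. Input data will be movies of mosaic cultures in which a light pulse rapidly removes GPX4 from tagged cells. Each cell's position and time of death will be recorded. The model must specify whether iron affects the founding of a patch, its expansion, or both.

Iron dependence of patch founding will be judged from tagged cells, identified before illumination, by comparing areas under their death curves in vehicle and in 100 µM 2,2′-bipyridyl. This permeant chelator will be present before and throughout imaging. Neighbors will be analyzed separately. Deferoxamine will inform expansion only, because it stays largely outside cells and can miss the founding deaths despite prolonged pretreatment, falsely removing iron from that term. As support for this distinction is limited and conflicting, a pilot will compare both compounds, including unilluminated toxicity controls, before fitting.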